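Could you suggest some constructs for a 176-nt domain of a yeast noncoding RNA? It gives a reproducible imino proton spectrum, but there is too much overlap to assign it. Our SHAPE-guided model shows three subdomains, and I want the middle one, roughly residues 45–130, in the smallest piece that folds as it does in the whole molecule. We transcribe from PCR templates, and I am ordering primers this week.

Order primers for a series, because even probing-guided models can misplace boundaries.

Record a full-length reference in 20 mM MES, pH 6.0, 50 mM NaCl at 298 K, and keep those conditions. Remove 10, 20, 30 and 40 nt from both ends together, counting any nucleotides added for transcription. Score new and missing peaks. One clear new peak is suspect. Provisionally call a peak core if any shorter fragment shows it at its reference position.

Above all, continue past failures. A severed helix can leave a strand that mispairs, and deeper cuts can remove it. Recombine your primers into asymmetric fragments at 10-nt intervals, including ones shorter than those that failed.

Where neighbours bracket a change, scan between them even if both fail. Fix one end and extend the shorter fragment one nucleotide at a time, since one residue can decide the fold. Then try shortening the other end.

Keep the shortest fragment with every core peak and nothing new, and confirm it by imino NOESY overlay. Evidence for such sensitivity is thin, but your scan will test it.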